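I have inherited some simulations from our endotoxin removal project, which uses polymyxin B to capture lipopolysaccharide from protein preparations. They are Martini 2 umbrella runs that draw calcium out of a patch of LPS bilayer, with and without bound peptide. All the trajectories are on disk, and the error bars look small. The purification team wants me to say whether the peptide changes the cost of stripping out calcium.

Small error bars won't settle this, since frozen windows can look converged. In this model, calcium loss can immobilize sugars, ions and water, and polymyxin can make that happen at milder depletion, possibly flipping my answer. For every window, I'll average calcium, core and headgroup-water density maps over equal durations and calculate the phosphates' root mean square fluctuations. Sharp water spots, plus fluctuations below those of the unbiased, peptide-free bilayer, will flag freezing. I'll compare only where both systems remain mobile and, because that safeguard is unproven, check the direction atomistically.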